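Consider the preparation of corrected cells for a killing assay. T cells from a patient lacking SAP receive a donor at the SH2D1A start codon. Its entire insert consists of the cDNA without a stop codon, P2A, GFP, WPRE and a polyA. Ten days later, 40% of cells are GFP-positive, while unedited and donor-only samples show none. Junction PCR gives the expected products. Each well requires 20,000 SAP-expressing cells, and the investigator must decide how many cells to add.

The usual approach divides the required number by the GFP-positive fraction, and its weakness is that fluorescence is only a proxy for the protein. That matters when GFP has its own promoter downstream of a promoterless cDNA. Such a donor can produce many green cells with essentially no restored protein, possibly because the internal promoter suppresses the native one despite an intervening polyA.

This insert, however, contains no promoter. SAP and GFP share one reading frame, so ribosomes reach GFP by first translating the SAP sequence. The dark donor-only sample and the expected junctions also support expression from the targeted locus. The usual calculation therefore applies, and no redesign is needed.

Divide 20,000 by 0.40 and add 50,000 cells per well. Include healthy and unedited wells with the same total cell number. A routine SAP stain alongside the assay documents expression per cell, and its background-corrected positive fraction should be close to the GFP fraction. Measure killing in both bulk and sorted green cells, expecting partial rescue in the bulk population because only some cells are corrected.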